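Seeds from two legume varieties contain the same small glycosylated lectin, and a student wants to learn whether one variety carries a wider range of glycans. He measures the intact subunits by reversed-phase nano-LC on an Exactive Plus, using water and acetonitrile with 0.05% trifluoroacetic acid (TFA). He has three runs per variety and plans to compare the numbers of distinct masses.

TFA can remain bound to electrosprayed proteins, so a single glycoform may produce several masses separated by 113.993 Da.

**How can he tell whether his count is inflated?**

He should inspect strong, medium and weak glycoforms for satellites at n × 113.993/z, with n from 1 to 3 and charge z. Summing three leading isotopes across three leading charge states, for satellites and parents separately, gives an adducted-to-unadducted ratio.

**Which should he try first, 100 V of in-source dissociation or 10 eV of All Ion Fragmentation?**

He should choose All Ion Fragmentation. Despite the smaller number, collision-cell activation can strip roughly nine-tenths of the adducts where the source strips practically none. Support for this is limited, so he should run each on and off, checking also for sugar losses.

**Would using less TFA finish the job?**

No, both dilution and blending leave adducts. Complete replacement with 0.05% difluoroacetic acid, together with All Ion Fragmentation, can nearly eliminate them at some cost in separation. He should then count only clean, non-overlapping isotope patterns exceeding a fixed threshold in every replicate.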